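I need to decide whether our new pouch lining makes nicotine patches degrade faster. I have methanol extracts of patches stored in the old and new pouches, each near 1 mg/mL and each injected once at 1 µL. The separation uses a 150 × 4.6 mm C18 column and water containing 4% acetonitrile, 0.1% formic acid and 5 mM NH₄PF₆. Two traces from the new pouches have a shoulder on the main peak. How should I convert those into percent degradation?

First establish whether the injection made those shoulders. When dilute PF₆⁻ provides retention, methanolic samples can distort peaks differently on each run, even below 0.1% of the void volume. Integrating that distortion could condemn a good pouch.

Rerun both groups with 20 mM salt, preferably with samples prepared in mobile phase. If neither change is possible, inject 0.5 µL. Safe limits are not well established, so overlay about six injections of your strongest extract to confirm a stable shape. Compare any surviving extra peak's UV spectrum with nicotine's before treating it as a degradant.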